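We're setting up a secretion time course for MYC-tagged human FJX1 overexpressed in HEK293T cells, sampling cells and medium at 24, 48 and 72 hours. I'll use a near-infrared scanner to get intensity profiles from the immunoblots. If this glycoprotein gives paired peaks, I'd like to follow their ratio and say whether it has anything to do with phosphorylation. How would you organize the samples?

Give one aliquot of every sample PNGase F followed by Antarctic phosphatase. In your expression system, one FJX1 doublet stays split after either enzyme alone and collapses after both, in cells and in medium. A scanner reads the same bands as any other detector, so with single digests alone you could measure that pair precisely and still wrongly dismiss phosphorylation. Confirming the enzyme on a control phosphoprotein wouldn't help, since that doesn't establish activity on FJX1.

At each time point, lyse the cells and centrifuge the medium to remove debris. Add protease inhibitors and divide each material among four tubes: no enzyme, phosphatase only, PNGase F only, and the combination. Denature them alike and carry them all through the same buffers and incubations, following the supplier's protocols and completing deglycosylation first. It is unsettled whether the sugars mask the phosphatase's effect or the PNGase F reaction conditions let it work, but you need the combined tube in either event.

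Keep each set of four in neighboring lanes, on a gel that separates the lighter, deglycosylated forms. Probe for MYC, scan below saturation, and overlay the profiles. The overlay that matters most is PNGase F alone against the combination. Two peaks becoming one there suggests phosphorylation, with mobility serving as an indirect readout. Assess every pair separately, because FJX1 also has a doublet that PNGase F merges unaided. Save cleavage and O-glycan tests for any pair that remains in all four lanes.

Budget 24 sample lanes per replicate. Start with the 48-hour sets, identify the pair that needs both enzymes to merge, and follow that pair's ratio over time in the PNGase F-only lanes.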